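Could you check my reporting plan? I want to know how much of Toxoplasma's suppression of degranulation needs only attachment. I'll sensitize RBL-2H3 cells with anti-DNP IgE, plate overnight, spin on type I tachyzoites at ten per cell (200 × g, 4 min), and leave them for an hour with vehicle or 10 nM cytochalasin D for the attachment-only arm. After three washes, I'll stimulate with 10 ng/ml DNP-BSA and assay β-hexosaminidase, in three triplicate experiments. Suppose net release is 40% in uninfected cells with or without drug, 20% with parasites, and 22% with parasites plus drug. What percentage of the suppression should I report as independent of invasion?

I get 20 points of suppression without drug and 18 with it, so the arithmetic gives 90%. That only measures independence from invasion if the drug-treated parasites stayed outside.

Following them through, I see them spun onto the cells and left for an hour in 10 nM cytochalasin D. Invasion is usually blocked with around 1 µM, roughly a hundred times more. At 10 nM I would expect much of it to continue, and at ten parasites per cell even a substantial partial block could leave most cells infected. For example, if three parasites per cell normally enter, halving that only lowers the infected fraction from roughly 95% to 78%. That could account for nearly all the remaining suppression.

Next come the washes, which remove a reversible drug while leaving firmly attached parasites behind. Those can invade within minutes during stimulation. The uninfected drug control shows that release itself is unaffected, but tells me nothing about where the parasites are.

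I wouldn't report 90%, or any percentage, from these data. Most likely both arms contain invaded cells, which explains their similar release. I would repeat with about 1 µM cytochalasin D maintained through stimulation, using matched uninfected controls because that dose can alter degranulation, or pretreat parasites with the irreversible inhibitor mycalolide B and wash them. I would verify the block by inside/outside staining at the end of the assay. Even then, I would call the remainder invasion-independent, since attached parasites can still inject rhoptry proteins.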